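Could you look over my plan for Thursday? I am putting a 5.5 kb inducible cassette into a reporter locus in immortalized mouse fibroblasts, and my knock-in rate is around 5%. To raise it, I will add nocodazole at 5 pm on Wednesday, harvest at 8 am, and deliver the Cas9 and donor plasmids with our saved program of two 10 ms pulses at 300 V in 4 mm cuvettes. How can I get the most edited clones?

Your saved program will be hitting cells arrested for 15 hours. They are far more fragile, and 300 V could kill most. Start at 250 V, and pilot 225 and 300 V alongside, choosing by live transfected yield.

Expect little extra knock-in from pretreating. I would also pulse untreated cells at 300 V with 70 µg/ml nocodazole in the cuvette, then plate them drug-free. That may roughly quadruple apparent knock-in. Evidence is limited and labs disagree, so check it against matched DMSO and sequence both junctions.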